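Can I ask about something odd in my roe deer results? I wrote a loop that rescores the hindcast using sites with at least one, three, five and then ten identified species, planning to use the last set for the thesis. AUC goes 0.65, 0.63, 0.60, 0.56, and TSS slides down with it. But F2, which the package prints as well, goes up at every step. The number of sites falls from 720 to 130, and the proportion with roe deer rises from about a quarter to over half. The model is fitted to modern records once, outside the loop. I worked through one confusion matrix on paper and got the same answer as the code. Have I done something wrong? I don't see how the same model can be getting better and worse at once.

Nothing here suggests a mistake. The model is the same, but the test set is changing, and the scores respond to that differently.

F2 combines sensitivity with precision, which rises as roe deer become commoner among your sites. Simply predicting roe deer everywhere gives an F2 of 5p/(4p + 1), where p is the proportion of sites with them. That is 0.63 at a quarter and 0.83 at a half, with no skill at all. AUC and TSS don't depend directly on that proportion, but they do depend on which places remain.

Their decline has three plausible causes, likeliest first:

1. The filter removes easy absences. Species-poor sites may cluster in cold places or periods that the model rejects. Dropping them lowers specificity and can raise sensitivity, which lifts F2 further. To check, map the dropped sites and plot both rates at each step. If specificity falls faster than sensitivity rises, this fits, and you should compare cutoffs within regions or periods.
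2. Some of it is noise. With 130 sites, the 95% interval on AUC is roughly 0.10 either way. Draw 1,000 random subsets from the 720, matching your final numbers of presences and absences, and see how often AUC reaches 0.56 or lower.
3. Rich sites mix periods. Long species lists often pool warm and cold layers, putting roe deer in the wrong climate. Check the reports for your lowest-scoring presences, and split them by dated layer where possible.

For the thesis, say that you planned the ten-species set, but don't rest the verdict on it. Its absences are more credible, yet it may cover a narrower range of environments. Show all four cutoffs together, with site counts, prevalence, and bootstrap intervals for AUC and TSS. Print F2 with its baseline beside it. If you compare models, do so within each cutoff and check that their ranking holds. The fair conclusion is that discrimination is modest overall and not clearly better than chance among the richest sites, which may be a harder test.

Also check whether roe deer count towards the species total. If so, rerun counting only other species, because presences currently pass the filter more easily than absences.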